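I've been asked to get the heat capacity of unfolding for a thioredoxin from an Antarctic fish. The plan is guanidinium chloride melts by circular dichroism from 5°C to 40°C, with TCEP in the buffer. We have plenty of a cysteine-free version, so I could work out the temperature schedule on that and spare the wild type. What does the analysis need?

My first instinct is one Gibbs-Helmholtz fit through everything. But wild-type E. coli RNase H1's apparent ΔG stops falling below 15°C, dragging fitted ΔCp down. That depends on one cysteine, even with reductant, so my cysteine-free stand-in can't settle this.

Whether thioredoxin does likewise is unknown. I'll melt the wild type in replicate at 5°C and 10°C, then compare with the prediction interval from at least five warmer temperatures in identical buffer. If the cold values follow a tight curve, they stay. If they sit consistently above the interval, I'll fit without them and give both ΔCp values.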